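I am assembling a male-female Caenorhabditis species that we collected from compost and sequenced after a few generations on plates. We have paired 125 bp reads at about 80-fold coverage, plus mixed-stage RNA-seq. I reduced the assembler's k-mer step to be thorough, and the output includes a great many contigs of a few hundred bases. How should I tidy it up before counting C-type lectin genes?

Most people would first delete everything under 1 kb, which improves the statistics and repairs nothing. Your worms are probably highly heterozygous, and changing the step may have shattered the assembly. Such drafts can run about 50% long yet lack real sequence, and filtering can leave them too short.

Use the raw k-mer spectrum to establish haploid size and heterozygosity. Assemble again at neighbouring steps, and be wary of outputs that lose much length between 200 bp and 1 kb cutoffs. Failing settings are known from little data, so find yours by testing.

Above all, align your reads to every candidate, remove duplicates, and divide called SNPs by sequence length. An oversized draft with too few SNPs probably has its alleles on different contigs. Keep a contiguous one that matches the spectrum.

Then compare lectin regions across drafts. Added length with less depth and heterozygosity suggests false copies, while shorter, deeper, more variable regions suggest merged genes. Do this even when total length looks right, and check the models against your RNA-seq.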